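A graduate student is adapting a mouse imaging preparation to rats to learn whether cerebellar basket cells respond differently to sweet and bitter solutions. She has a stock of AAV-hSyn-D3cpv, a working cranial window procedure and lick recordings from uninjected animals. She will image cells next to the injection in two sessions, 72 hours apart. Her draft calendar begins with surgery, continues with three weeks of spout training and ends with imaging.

**1. What could defeat this calendar?**

The cells may die during training. In mice, these interneurons are bright by days 3–4 but may remain usable only until about day 6. Intraperitoneal mannitol (15%, 30 mL/kg, 15 minutes before the virus) extends that to about day 12.

**2. How should she find her own deadline?**

The mouse evidence is thin and may not transfer to rats. She should agree on any mannitol dose with her veterinarian, then pilot her preparation, taking stacks of the same cells every two to three days from day 3. Her deadline falls two to three days before the first beaded axons, swollen somata or missing cells. Moderate brightness does not establish health.

**3. If that deadline were day 10, what should she book?**

The latest start is deadline − (sessions − 1) × spacing, or 10 − 1 × 3 = day 7, with injection on day 0. Days 6 and 9 leave a day in hand. Headplate implantation and spout training move ahead of the injection, which is followed by about three days of recovery.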